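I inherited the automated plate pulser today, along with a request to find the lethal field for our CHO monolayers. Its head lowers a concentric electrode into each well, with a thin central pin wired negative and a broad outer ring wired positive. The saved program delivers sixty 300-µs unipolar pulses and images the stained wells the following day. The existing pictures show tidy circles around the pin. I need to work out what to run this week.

Tidy circles don't reassure me. Lethal trains at roughly 100 µs or longer can blanket that thin cathode in bubbles, distorting the field unpredictably. I'll reverse the leads, making the broad ring the cathode, and measure around the anode pin. I'll also stain at 2–4 hours, since overnight detachment and regrowth can shrink the circles and exaggerate the threshold. Then I'll multiply voltage by the simulated field per volt at the border. Other labs report mixed outcomes, so I must watch for gas and compare staining times through 24 hours myself.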